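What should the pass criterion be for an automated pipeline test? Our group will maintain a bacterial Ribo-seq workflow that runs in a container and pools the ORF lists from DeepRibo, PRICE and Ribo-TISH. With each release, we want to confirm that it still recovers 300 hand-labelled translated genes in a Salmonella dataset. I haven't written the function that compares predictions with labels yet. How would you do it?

Think about the poorest output that could still pass. You are pooling sources, and a gene needs only one match from any of them. If an incomplete item can satisfy a check, a source that supplies many incomplete items will keep it satisfied after the complete ones have vanished.

You have two such sources. On bacterial data, Ribo-TISH mostly produces short fragments within genes, and PRICE often does. DeepRibo generally produces full-length ORFs. Should a release break DeepRibo, the fragments would go on matching many labels under a permissive rule, and your test would understate the damage or miss it.

Make length part of the match. Don't key on the stop codon alone, since the last few codons of a gene have the same stop as all of it. Mark a gene as recovered when a single same-strand prediction spans at least 70% of its coding region, and at least 70% of that prediction lies within the gene:

`bedtools intersect -u -s -f 0.7 -r -a labels.bed -b pooled.bed | wc -l`

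Divide by 300, and add a shared-stop condition if you need the frame verified. The 70% is a convention that tolerates some uncertainty about starts. Log the results at 1% and 90% as well, for each caller and for the pool. Base the pass on the 70% value, and flag any widening gap between loose and strict scores for inspection in a genome browser.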